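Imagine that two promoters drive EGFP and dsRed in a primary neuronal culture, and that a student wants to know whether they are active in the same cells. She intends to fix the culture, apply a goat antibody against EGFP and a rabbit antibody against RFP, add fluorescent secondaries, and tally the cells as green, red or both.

Question 1. If nearly every green cell were red, while many red cells lacked green, could she conclude that the green cells use both promoters?

Answer. Not yet. One goat anti-EGFP and rabbit anti-RFP combination produces that pattern even when no cell has both reporters, probably because the anti-RFP binds EGFP. The error affects EGFP cells and leaves dsRed cells red-only, so the latter cannot vouch for the stain.

Question 2. What should she do before making her tally?

Answer. She should stain an EGFP-only culture and a dsRed-only culture with all her primaries and secondaries, then image both at the experimental settings. The EGFP-only culture is decisive: red there means that overlap cannot be taken as co-expression.

Question 3. How should she act on the result?

Answer. If EGFP-only cells turn red, she should choose a different antibody combination, repeat both controls with that entire set, and restain. Once the EGFP-only cells lack red and the dsRed-only cells are cleanly detected, she should count double-positive cells as using both promoters.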